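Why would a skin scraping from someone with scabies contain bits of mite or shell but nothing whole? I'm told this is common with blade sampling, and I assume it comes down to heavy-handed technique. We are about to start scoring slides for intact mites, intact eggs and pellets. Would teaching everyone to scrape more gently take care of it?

It is common. Expect it in something near a third of the slides that carry any scabies material, with room for variation between laboratories. Blade damage is a plausible cause, as are shells left by hatching, but that is an inference, and gentler scraping would do nothing about hatched eggs. I wouldn't rely on technique to solve it.

What you can control is the scoring. Your list calls these slides negative unless they also have pellets. Write down what qualifies as a mite fragment (a leg, mouthparts, a body piece, a bristle or spines) and as a shell fragment (halves, slivers or scraps). Record each separately as positive, and have someone confirm slivers and scraps. This is practical, although readers who already count obvious pieces might gain nothing.

To find out, save every slide until you reach 30 to 50 routine positives, and have a second person reread the whole run blind. If two readers agree on fragments among the negatives, keep the new categories and give both rates. If not, stay with your three.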